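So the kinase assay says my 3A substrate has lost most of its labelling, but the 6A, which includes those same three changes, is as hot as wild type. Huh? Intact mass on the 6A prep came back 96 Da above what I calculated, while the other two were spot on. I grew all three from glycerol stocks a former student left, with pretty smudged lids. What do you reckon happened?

Your "6A" is almost certainly wild type. Each serine to alanine change removes 16 Da, so if all six sites are serines, wild type weighs exactly 96 Da more than 6A. That also explains the full labelling. Most likely you picked a wild-type stock with a smudged lid, or it was mislabelled originally. A sulfate or phosphate adduct can add a similar mass, but wouldn't explain the labelling.

Overlay the "6A" and wild-type spectra, which should coincide, then do the following:

- Streak out the suspect stock and sequence plasmid from three or four colonies, in case it's mixed. Send the wild type, 3A and any other ambiguous tubes too, since the real 6A may be among them.
- If you find it, retransform, make a fresh prep and check the mass before repeating all three assays side by side.
- If you don't, look for the student's original minipreps or cloning strains. Failing that, add the remaining three changes to the verified 3A plasmid, or order a synthetic fragment if the sites are far apart.

Your 3A result still looks good and suggests that those three sites account for most of the labelling, so expect the real 6A to be at least as cold. Make fresh glycerol stocks with printed cryolabels on the sides, and keep sequenced DNA as a backup.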